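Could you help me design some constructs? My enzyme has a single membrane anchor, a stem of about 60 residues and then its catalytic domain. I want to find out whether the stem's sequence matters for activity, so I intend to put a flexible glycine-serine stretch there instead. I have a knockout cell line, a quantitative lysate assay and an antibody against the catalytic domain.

Make two replacements from the outset, one of 60 residues and one of about 30. Using 60 alone could make a badly chosen linker look like a need for the native sequence. That happens with overexpressed human FUT8, where an equal-count glycine-serine linker sacrifices around half the activity, a roughly half-length one retains it all, and a minimal one retains hardly any. Your enzyme may differ, so 30 is an opening guess.

Transfect your knockout line three separate times with each replacement, wild type and empty vector. Express lysate activity relative to the total enzyme your antibody detects, cleaved species included.

Should the 60-residue version perform about as well as wild type, stay with it. Should it lag while the 30-residue version does clearly better, move to the shorter one, since your choice of linker accounts for at least part of the loss. If both fall well short, explore more lengths, another kind of spacer or partial deletions.

Let the best construct settle the matter. Once any replacement reliably delivers wild-type activity, conclude that activity can do without the native sequence in your setup.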